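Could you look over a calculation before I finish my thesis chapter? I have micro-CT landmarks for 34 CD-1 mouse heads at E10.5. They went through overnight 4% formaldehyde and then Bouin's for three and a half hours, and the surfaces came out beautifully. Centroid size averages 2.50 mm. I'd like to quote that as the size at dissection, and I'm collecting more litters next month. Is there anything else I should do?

Please quote about 3.4 mm, explaining that you divided the measured 2.50 mm by 0.735. Even beautiful Bouin's specimens may have lost a quarter or slightly more of their linear dimensions, well past the 10–20% people tend to assume. Apply the divisor directly, since centroid size is already linear. Mention that it presumes uniform shrinkage, has modest support, and may not suit your material, given the mixed results elsewhere.

Use next month's litters to check it. Count tail somites and share each litter between your present recipe and overnight 4% formaldehyde with 5% glutaraldehyde, giving the latter an hour in iodinated contrast before scanning. Photograph the embryos immersed and identically posed at dissection, after fixing, and after scanning. For each recipe, final mean centroid size over fresh mean becomes your divisor.

Expect glutaraldehyde mixtures to lose just 2–8% or so, but don't choose on that alone. The 1% version holds size especially well yet can deform when scanned in air. Compare each head with its fresh shape by Procrustes distance, adjusting for somite stage, before switching.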